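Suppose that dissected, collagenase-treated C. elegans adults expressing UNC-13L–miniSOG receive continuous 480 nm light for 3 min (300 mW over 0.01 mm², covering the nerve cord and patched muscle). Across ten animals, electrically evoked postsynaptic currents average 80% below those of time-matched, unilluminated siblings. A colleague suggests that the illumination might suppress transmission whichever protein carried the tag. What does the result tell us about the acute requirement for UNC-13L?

Illuminated miniSOG makes short-lived singlet oxygen, so at a modest light dose, damage falls mainly on the tagged protein and its neighbours. Here, though, 300 mW over 0.01 mm² is 30 W/mm², roughly a thousand times the tens of mW/mm² that suffice to drive miniSOG. Three minutes delivers 54 J to a tiny patch of exposed tissue. Even with little of that absorbed, endogenous flavins and porphyrins would be expected to cause severe oxidative damage, possibly with heating. Injury to either the axons or the patched muscle would reduce evoked currents, and the unilluminated siblings control only for rundown.

The colleague's concern therefore holds, and the suppression may need no tag at all. Check the power at the specimen, then repeat at an intensity that leaves untagged animals unaffected, monitoring leak current and including animals with comparable presynaptic miniSOG on a protein unrelated to release.

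As it stands, the 80% fall cannot be attributed to UNC-13L inactivation, so it does not establish an acute requirement for the protein.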